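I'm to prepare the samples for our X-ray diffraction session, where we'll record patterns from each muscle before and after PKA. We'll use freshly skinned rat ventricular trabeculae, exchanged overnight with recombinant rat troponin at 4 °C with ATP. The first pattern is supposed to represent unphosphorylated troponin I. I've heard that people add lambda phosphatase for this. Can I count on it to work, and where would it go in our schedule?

Yes. Applied after exchange and just before measuring, it leaves troponin I largely dephosphorylated in this preparation. I should plan on needing it, since exchange alone removes only about half the phosphate and leaves around 0.9 mol Pi/mol. Putting the muscle in an X-ray beam doesn't change what it starts with.

Before the session, I'll run a Phos-tag troponin I Western with the recombinant protein, unexchanged tissue, newly exchanged tissue and tissue taken through a rehearsal without PKA. From the intensities of the bands with zero, one and two phosphates, mol Pi/mol is (1P + 2 × 2P)/(0P + 1P + 2P). Only low values in both exchanged samples would let me drop the enzyme.

The treatment belongs at the beamline, so I need to allow a little over ninety minutes ahead of each first exposure.

1. I'll mount the trabecula and wash it three times in rigor buffer made of 25 mM imidazole, 152.6 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
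2. I'll give it three more washes with 1 mM MnCl₂ in place of the EGTA, since the enzyme needs manganese.
3. I'll incubate it in that manganese buffer with 3,000 units/mL lambda phosphatase for an hour at room temperature.
4. After three ten-minute washes in relaxing solution, I'll set sarcomere length to about 2.1 μm and record.

Myosin-binding protein C will lose phosphate too. We don't need it preserved, but this makes a separate, untreated muscle the wrong reference. I'll set aside a few treated trabeculae after their baseline exposure for a confirming blot. For the rest, I'll add PKA and compare each pattern with the one from the same trabecula after phosphatase.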